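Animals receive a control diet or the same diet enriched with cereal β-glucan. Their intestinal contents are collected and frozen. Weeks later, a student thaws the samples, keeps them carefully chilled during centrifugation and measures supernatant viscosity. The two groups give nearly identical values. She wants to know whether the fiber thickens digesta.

**1. Can she conclude that it does not?**

No. Freezing can mask virtually the whole effect, probably by aggregating β-glucan.

**2. What should she do next?**

She should split every supernatant, heat one portion sealed at 80°C for 10 minutes, then mix and cool it. She should measure both portions at matching temperature and shear rate and report both.

**3. Which comparison gives the diet effect?**

She should subtract heated control from heated treatment, because controls also thicken. This shows recoverable thickening, and only fresh samples can confirm its physiological relevance.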